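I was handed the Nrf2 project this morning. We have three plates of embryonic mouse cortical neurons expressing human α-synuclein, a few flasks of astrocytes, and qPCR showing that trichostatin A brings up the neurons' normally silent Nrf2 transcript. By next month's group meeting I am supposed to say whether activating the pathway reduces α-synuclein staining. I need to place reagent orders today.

The natural move is to add tBHQ, but it can induce Nrf2 targets here while leaving α-synuclein untouched, perhaps because it also stresses neurons oxidatively. I could wrongly dismiss the pathway.

So I'll order CDDO-TFEA too and titrate both for 8 hours, reading Srxn1 in astrocytes for activation and Jun in pure neurons for stress. Among doses with equal Srxn1, I want one that leaves Jun quiet and neurons alive at 24–48 hours. That will probably be 250 nM CDDO-TFEA, which should lower α-synuclein after trichostatin A.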